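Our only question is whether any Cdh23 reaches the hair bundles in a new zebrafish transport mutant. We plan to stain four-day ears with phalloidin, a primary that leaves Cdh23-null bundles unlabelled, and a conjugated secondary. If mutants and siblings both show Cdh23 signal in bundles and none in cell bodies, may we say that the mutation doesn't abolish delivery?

Antibody sticking to stereocilia is the usual objection, but the unlabelled null bundles dispose of it.

More interesting is the compartment that would be dark even in controls. A thinly spread protein can escape detection in every genotype, taking any difference with it. Cell-body Cdh23 does this with conjugated secondaries, and its depletion in myo7aa mutants emerges with avidin-biotin-peroxidase and tyramide. Your stain could well be concealing something similar.

However, nothing hidden in the cell body could undo the presence of Cdh23 in the bundle, and presence is all you're claiming. Use the conjugated secondary as planned. If its signal lies on the phalloidin-labelled mutant bundles, report that delivery still occurs.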